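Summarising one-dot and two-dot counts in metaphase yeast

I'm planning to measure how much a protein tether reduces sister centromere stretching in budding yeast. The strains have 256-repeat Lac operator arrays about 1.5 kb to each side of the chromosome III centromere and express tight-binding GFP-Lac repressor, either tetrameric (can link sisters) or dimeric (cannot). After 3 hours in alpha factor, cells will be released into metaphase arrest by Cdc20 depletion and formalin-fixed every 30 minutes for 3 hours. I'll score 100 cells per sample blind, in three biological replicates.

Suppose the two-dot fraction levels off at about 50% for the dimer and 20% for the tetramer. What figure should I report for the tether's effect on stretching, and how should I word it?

A single dot can mean either tethered sisters or sisters that are not being pulled in opposite directions, so it matters whether the tetramer could be spoiling attachment. For that to explain your result, over half of the chromosomes that would otherwise separate would have to stay wrongly attached through hours of arrest. That is unlikely. The kinetochore assembles on about 125 bp of DNA, well clear of arrays 1.5 kb away, and the dimer coats those same arrays. Linking sisters resembles what cohesin normally does, and still lets their kinetochores bear tension. A steady plateau after ample time for attachment fits tethering.

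Report **a drop of 30 percentage points, or a 60% relative reduction**, with a confidence interval calculated from the three replicates, averaging the plateau time points within each.

You could write: "Tethering reduced the fraction of metaphase-arrested cells with visibly separated sister centromeres from about 50% to 20%, a 60% reduction relative to the dimeric control." This correctly describes how often stretching is resolved, which is what dot counts measure.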